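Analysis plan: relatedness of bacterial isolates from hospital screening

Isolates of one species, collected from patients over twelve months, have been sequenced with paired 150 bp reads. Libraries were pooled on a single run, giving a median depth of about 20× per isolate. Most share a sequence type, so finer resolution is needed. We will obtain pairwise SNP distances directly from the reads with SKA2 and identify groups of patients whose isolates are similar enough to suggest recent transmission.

The usual approach is to run `ska build` with its defaults, but at this depth that can discard more than half of the true SNPs and create falsely tight clusters. The default requires five observations of each k-mer, to exclude sequencing errors. For read length L, k-mer coverage is at most depth × (L−k+1)/L, or 16 here with k=31. Rejecting k-mers that contain any base below Q20 lowers it further. Each site must then pass in both members of a pair, or in most isolates for a filtered alignment.

We will therefore choose the threshold from the observed counts.

1. We will run `ska cov` at k=31, including the shallowest isolates. It fits the count histogram as w·Poisson(1) + (1−w)·Poisson(c), with error fraction w and true k-mer coverage c.
2. We will inspect each fit. The suggested cutoff is the first count at which true k-mers outweigh errors. The histogram's trough offers a more sensitive choice at low depth.
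3. We will run `ska build` from the reads with the chosen `--min-count`, expected to be about 3.
4. We will compare split k-mer totals from `ska nk` with genome size, investigating shortfalls as dropout and excesses as errors or contamination.
5. We will compute distances, examine missing sites for each pair, and repeat at neighbouring thresholds. Unstable groupings will prompt deeper sequencing or checks against assemblies or read mapping.

The report will state depth and threshold, and will allow for roughly a tenth of SNPs being missed and an occasional false call. These expectations rest on simulated alignments and real pairwise losses may differ, so no correction factor will be applied. SNPs lost to repeats or to another variant within 15 bases will remain undetected.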